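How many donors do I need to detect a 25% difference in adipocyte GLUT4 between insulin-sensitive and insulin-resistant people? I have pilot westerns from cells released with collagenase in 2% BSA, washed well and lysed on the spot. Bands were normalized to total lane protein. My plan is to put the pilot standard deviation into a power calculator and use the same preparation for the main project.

Redo the pilot first, leaving BSA out of the digestion and all washes. Albumin lingers on well-washed adipocytes, inflates total protein and can add a spurious band just above GLUT4. Your standard deviation may therefore partly reflect carryover, and recruiting more people cannot remove the bias. Evidence on yield without BSA is limited, so check it on a halved biopsy.

Then estimate donors per group as n ≈ 16 × (SD/Δ)², where Δ is 25% of the new reference mean. This gives roughly 80% power at a two-sided 5% significance level.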